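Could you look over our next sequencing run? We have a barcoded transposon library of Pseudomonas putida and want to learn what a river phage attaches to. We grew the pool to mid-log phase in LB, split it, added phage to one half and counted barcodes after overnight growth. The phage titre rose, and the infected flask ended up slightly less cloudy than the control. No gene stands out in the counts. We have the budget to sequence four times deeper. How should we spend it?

Hold off on sequencing until you can make this phage clear the parent strain. Receptor insertions become enriched only when the other cells die. If cells in LB display little receptor, sensitive ones survive too, and extra reads will mostly count them. A rising titre shows only that some cells were infected.

1. Inoculate the parent at 10⁵ CFU/mL into LB and into MOPS minimal medium with 20 mM acetate, calcium and iron. Preculture in the matching medium, at the strain's usual temperature.
2. Record optical density for 24 hours, with and without one phage per cell.
3. Divide the area under each infected curve by its control's. Choose a medium with a low ratio and visible clearing.
4. Use it to grow the library, run both flasks and retest individual hits.
5. Confirm that hits lose adsorption and that complementation restores it.

The evidence for this medium effect is narrow and results differ between labs, so let your pilot curves decide whether it applies before you thaw more library.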